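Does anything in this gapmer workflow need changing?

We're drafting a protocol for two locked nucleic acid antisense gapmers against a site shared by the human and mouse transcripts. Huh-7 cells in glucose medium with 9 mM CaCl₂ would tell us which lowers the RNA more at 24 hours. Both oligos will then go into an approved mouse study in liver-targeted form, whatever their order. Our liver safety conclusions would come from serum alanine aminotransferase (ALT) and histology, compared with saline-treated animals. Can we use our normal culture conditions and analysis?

Yes. Culture conditions become an issue when the cells are being asked whether an oligo is toxic. For one gapmer that is hepatotoxic in mice once targeted to the liver, Huh-7 cells dosed using calcium die markedly less in glucose medium than in medium with galactose in its place. Anyone clearing that oligo on survival in glucose would underestimate it.

Your safety verdict comes from the animals, and both compounds get there regardless of the plate result. The sugar in the dish therefore has no way to hide liver injury from you. The cells only have to rank knockdown after a day, which Huh-7 cells do perfectly well in glucose with added calcium.

Normalize target RNA to a stable reference transcript, express it relative to untreated wells, and compare the oligos at equal concentrations across independent repeats. In the mice, randomize treatment, compare ALT with the saline group, and have the liver sections scored blind. Keep your normal medium and run the protocol as drafted.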